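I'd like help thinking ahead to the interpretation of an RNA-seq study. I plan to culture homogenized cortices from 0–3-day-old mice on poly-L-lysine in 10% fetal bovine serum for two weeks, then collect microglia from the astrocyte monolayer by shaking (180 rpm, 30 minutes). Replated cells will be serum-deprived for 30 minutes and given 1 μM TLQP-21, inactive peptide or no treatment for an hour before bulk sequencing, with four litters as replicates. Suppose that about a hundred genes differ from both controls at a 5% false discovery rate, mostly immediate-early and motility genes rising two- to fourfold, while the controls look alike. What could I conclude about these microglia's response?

The first thing to settle is whose RNA you would be reading, since shaking can release astrocytes and oligodendrocyte precursors too. The method was developed for mixed glia from newborn rodent brain grown in serum. It relies on neurons dying off, astrocytes forming a firmly attached sheet, and microglia sitting loosely on top. Your two-week neonatal cortical cultures on poly-L-lysine should have all these properties. Your shake is also mild, as releasing oligodendrocyte precursors in bulk usually takes many hours. I would expect roughly 90–95% microglia or better.

Could the remainder produce your result? With comparable baseline expression, contaminants supplying 5% of the RNA would need about a 20- to 60-fold induction to raise the total two- to fourfold. That is possible for an individual gene such as Fos, or one expressed mainly in the contaminants, but it is an unlikely explanation for a hundred genes that include a motility programme. Microglia also express C3aR1, a receptor for TLQP-21. Comparing Cx3cr1 and Csf1r with Gfap, Aldh1l1 and Pdgfra in your reads will give you a simple purity check.

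Serum withdrawal and handling can also induce immediate-early genes. However, all groups share the withdrawal, and the agreement between inactive peptide and untreated cells argues against an effect of simply adding peptide.

You could reasonably conclude that 1 μM TLQP-21 elicits a rapid, peptide-specific transcriptional response in these cultured neonatal microglia, dominated by increased immediate-early and motility-associated transcripts. That is consistent with engaging a migratory programme, although actual movement, receptor dependence and the response of adult microglia in vivo would each need their own experiment.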